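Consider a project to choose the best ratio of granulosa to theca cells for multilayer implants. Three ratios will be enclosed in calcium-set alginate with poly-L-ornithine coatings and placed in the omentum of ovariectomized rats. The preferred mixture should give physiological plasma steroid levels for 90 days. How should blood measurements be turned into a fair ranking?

Rank the ratios on weekly estradiol and progesterone curves through day 90, and test the gel before attributing a late decline to the mixture.

The reasoning starts with plasma concentration, which near steady state equals delivery rate divided by clearance. With similar clearance, estradiol therefore reflects live cell number multiplied by delivery per cell.

Delivery also depends on the capsule. In some implants of this design, estradiol falls from about day 40–60 with calcium crosslinking, despite mostly live cells, yet stays level with strontium. A final sample can thus mix a ratio effect with a gel effect, and viability staining cannot separate them.

Because laboratories disagree on whether calcium gels lose output, you must observe your own. Empty capsules supply the baseline, intact rats supply the target, and explants show whether mineral has formed.

If estradiol alone declines for weeks, with or without mineral, hold the ratio fixed and vary only the ion. Choose your ratio in strontium if that removes the decline, or in calcium if the original curves stay level.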